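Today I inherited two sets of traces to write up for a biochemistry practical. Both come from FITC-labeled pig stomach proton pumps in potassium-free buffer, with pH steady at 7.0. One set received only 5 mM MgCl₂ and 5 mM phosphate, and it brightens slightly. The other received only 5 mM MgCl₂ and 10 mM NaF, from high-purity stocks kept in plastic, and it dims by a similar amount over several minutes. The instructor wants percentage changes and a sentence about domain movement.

A falling FITC signal after fluoride addition makes me check which metal was present. Aluminum fluoride can quench this dye strongly without reporting any movement of the protein. These cuvettes received magnesium as their only added complex-forming metal, so that concern does not apply. A slow, modest decline is the expected magnesium fluoride response, and I can analyze it normally.

I will correct each trace for added volume and baseline drift, then average the stretch before addition and the final plateau. For the slower trace, I will take the plateau after at least seven half-times. The number to report is 100 × (plateau − baseline)/baseline, with the spread among replicates. The phosphate sample is true E2P and serves as my reference.

My explanation will say that brightening is consistent with the actuator domain sheltering the dye in E2P, while dimming with magnesium fluoride is consistent with the actuator and nucleotide domains moving apart. I will keep the description to those domains, since this probe does not report on the luminal gate.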